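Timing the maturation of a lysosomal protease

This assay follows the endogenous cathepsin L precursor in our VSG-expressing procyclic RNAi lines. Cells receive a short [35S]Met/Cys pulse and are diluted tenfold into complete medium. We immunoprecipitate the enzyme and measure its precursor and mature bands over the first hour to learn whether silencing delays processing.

1. Compare chases with and without cycloheximide (try 10–100 µg/mL) at 0, 5, 10, 20 and 30 minutes. Labeling can persist for half an hour after dilution and disguise precursor loss, although evidence for endogenous proteins is limited.
2. If the combined bands strengthen without drug, premix the lowest effective dose into warm chase medium for every culture. This makes time zero a true reference.
3. If incorporation stops unaided, omit the drug, because halting translation may alter trafficking. Otherwise, check for that effect by comparing later decay with and without it.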